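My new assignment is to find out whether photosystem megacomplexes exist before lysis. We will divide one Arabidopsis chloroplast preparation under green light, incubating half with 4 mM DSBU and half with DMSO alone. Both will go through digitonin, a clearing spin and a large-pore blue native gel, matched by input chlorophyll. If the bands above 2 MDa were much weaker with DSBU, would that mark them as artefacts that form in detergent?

The comparison assumes that immobilising the contents of a sample leaves them just as easy to extract. Yet a treatment that bridges nearby proteins can make a compact structure resist dispersal, probably by turning many separate particles into one. Equal input then no longer means equal protein on the gel.

Only our DSBU half would suffer this. Digitonin releases progressively less from chloroplasts as the dose increases, and 4 mM is close to the level at which lanes are essentially empty. Weaker bands are expected even if every megacomplex is real. I would be calling them artefacts because one half failed to dissolve. Seeing the same shortage with dodecyl maltoside would confirm nothing, as it also extracts little above 2 MDa after cross-linking.

The useful experiment lets the bridges formed inside the organelle carry the assemblies through a strong detergent. I will lower DSBU to 1 mM for two hours, quench, and extract both halves with 1% SDS for 20 minutes at room temperature. After clearing, they will go on the large-pore gel with no Coomassie and with 0.1% SDS in the cathode buffer. Staining can understate what these lanes hold, so I will compare the upper slices by MS. My evidence for association before lysis would be photosystem subunits that cluster there only after DSBU, backed by cross-links between the complexes.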